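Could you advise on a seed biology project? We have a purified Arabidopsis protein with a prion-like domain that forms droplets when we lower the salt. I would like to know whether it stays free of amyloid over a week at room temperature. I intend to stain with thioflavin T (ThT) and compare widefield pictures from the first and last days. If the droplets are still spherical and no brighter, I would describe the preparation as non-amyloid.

Track ThT fluorescence of the entire sample through the week, and inspect first-day and last-day material by negative-stain electron microscopy. Matching pictures cannot support "non-amyloid". Purified TIA-1 condensed with single-stranded DNA looks unchanged in just that way while fibrils form. It isn't known whether your plant protein does too, and these measurements will let you check.

Begin reading as you lower the salt, with dye in the final buffer as your blank. Add a version of the protein that condenses without making fibrils, should you have one. Where the trace rises well clear of the controls and settles, report the time taken to get halfway, using separately prepared batches. Time each step individually if there are two.

Keep your widefield pictures, taken at one non-saturating exposure, to show what the droplets look like.

If the trace stays flat and the grids show no fibrils, write that none were detected over the week. If the two disagree, use another assay. If the trace rises and new fibrils appear, report amyloid, even with perfectly spherical droplets.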